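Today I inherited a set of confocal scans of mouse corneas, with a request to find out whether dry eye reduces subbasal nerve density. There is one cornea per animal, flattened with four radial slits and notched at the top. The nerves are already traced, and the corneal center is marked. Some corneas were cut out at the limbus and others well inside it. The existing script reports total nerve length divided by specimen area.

These nerves are generally denser centrally than peripherally. A cornea cut well inside the limbus has shed its sparsest part, so the script will flatter it however accurate the tracing is. If the dry eyes were cut smaller, real nerve loss could disappear. Total length would err in the opposite direction.

I need a single footprint that every specimen contains. I will put the scans on one scale and describe each pixel by its radius from the center and its angle from the notch. To stop the slits from eating into the overlap, I will split each scan into thin rings, delete the slit pixels, and straighten the rings into centered rows, carrying nerve length along. Folds will remain blank. After stacking all the masks, I will keep their shared pixels and calculate nerve length per area there for each mouse.

I do not yet know how large the bias is here, so I will plot both versions of density and compare missing area by group. My write-up will state that the outer cornea went unassessed.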